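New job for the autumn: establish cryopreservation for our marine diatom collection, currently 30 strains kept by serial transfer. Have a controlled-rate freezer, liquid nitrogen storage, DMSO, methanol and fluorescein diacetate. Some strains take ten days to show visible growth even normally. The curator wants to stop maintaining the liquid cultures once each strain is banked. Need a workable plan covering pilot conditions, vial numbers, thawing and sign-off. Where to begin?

Begin with a pilot on four varied strains, and keep liquid cultures until regrowth is proven, as some diatoms won't survive freezing.

1. Compare 5% and 10% DMSO and 5% methanol in triplicate, using late exponential cultures, 15 minutes' equilibration and unfrozen controls.
2. Cool at 1°C per minute to −40°C, then plunge into nitrogen.
3. Thaw at 35°C until just melted, dilute gradually at least twentyfold, and keep dark for a day, then in dim light.
4. Screen with fluorescein diacetate, but judge by regrowth, allowing six weeks.
5. Bank 15 vials per strain across two dewars.
6. Sign off when three vials each regrow through two transfers with normal morphology and no new contaminants.

For failures, try half-strength seawater or encapsulation-dehydration, and keep transferring. Bank shrinking strains first.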